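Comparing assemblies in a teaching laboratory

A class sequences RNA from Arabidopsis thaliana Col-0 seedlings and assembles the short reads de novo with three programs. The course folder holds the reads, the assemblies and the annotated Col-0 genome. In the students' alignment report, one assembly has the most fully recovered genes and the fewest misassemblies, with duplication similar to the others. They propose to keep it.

The students should keep it. Selecting an assembly becomes treacherous when quality has to be inferred from the reads alone. In that setting RSEM-EVAL tends to reward completeness while overlooking duplication and false joins, and TransRate tends to reward lean, correct contigs while overlooking fragmentation. The extent of the conflict differs from lab to lab, so anyone working without a genome should check by running both and measuring full-length recovery and redundancy.

Here a well annotated genome of the same accession is available, and the properties of interest have been measured directly. The ordinary procedure is sufficient. Apply the same minimum contig length to all three assemblies, supply them to rnaQUAST with the genome and annotation, and read off the genes assembled to nearly full length, the misassemblies and the duplication ratio.

One candidate leads on recovery and correctness at no cost in redundancy, which leaves no trade-off for read-based scores to inform. The class can record these measures, along with the software settings and annotation version, and proceed.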